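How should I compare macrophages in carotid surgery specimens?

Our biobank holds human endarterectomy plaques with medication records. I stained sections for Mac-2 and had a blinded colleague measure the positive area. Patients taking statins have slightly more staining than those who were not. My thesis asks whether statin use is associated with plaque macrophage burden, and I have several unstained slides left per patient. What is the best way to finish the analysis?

Most people would begin by regressing Mac-2 area on statin use, adjusting for age and symptoms. However, neither adjustment nor blinding recovers cells that the antibody never labelled. Mac-2 is galectin-3, which a substantial minority of human plaque macrophages lack, especially in unstable lesions. Statins can raise the positive share, so extra staining could accompany equal or even lower macrophage numbers.

Use your remaining slides for CD68, galectin-3 and a nuclear stain. Take CD68 as the burden measurement in your regression. Then count entire plaques, ideally on three to five sections each, and calculate f = double-positive cells / all CD68-positive cells for every patient. Analyse f as a second outcome describing phenotype.

Look for overlap with smooth muscle actin too, because smooth muscle cells can acquire CD68. Absence of actin does not exclude that origin.

The evidence for the statin effect is limited and rests on animal work, and its size may depend on artery and antibody. Comparing f between your own patient groups will show whether the labelled share differs here.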